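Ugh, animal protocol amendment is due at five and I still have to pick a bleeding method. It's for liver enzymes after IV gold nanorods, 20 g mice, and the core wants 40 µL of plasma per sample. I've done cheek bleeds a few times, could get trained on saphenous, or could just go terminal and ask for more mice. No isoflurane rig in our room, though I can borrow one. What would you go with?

I'd go with cheek bleeds, plus a terminal collection at the last time point. You already know the technique, it needs no isoflurane, and it readily gives the 100 µL of blood you need for 40 µL of plasma. List saphenous as an alternative after training, so you won't need another amendment.

The catch is volume. A 20 g mouse has about 1.5 mL of blood, and the usual limit is 10% every two weeks, so you get one survival bleed per mouse in that window.

1. For two time points, use one cheek bleed and the terminal sample.

2. For three or four within two weeks, use two staggered cohorts, and request those animals now.

3. If you need histology or gold biodistribution at every time point, go fully terminal, with five or six mice per group per time.

Here is wording to adapt to your local limits: "Up to 100 µL of blood will be collected by trained personnel from the submandibular vein using a 4 to 5 mm lancet, or from the lateral saphenous vein. Survival collections will not exceed 10% of blood volume in 14 days. Bleeding will be stopped with gentle pressure, and mice will be observed until behaving normally. Terminal blood will be collected from the vena cava or heart under deep isoflurane anesthesia, followed by cervical dislocation, or by cardiac puncture immediately after CO2 euthanasia."

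Ask for about 10% extra mice to cover failed injections and samples. On the day, let the blood drip freely into lithium heparin tubes and spin promptly at 2,000 g for 10 minutes, since squeezing and hemolysis inflate AST. Bleed vehicle controls the same way at each time point, because values differ between collection sites.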